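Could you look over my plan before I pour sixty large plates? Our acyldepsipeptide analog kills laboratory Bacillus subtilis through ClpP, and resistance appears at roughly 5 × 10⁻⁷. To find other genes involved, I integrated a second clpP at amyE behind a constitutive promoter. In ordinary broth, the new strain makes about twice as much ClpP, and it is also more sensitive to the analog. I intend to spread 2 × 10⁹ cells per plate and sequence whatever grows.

Hold off, because each plate could carry 1,000 colonies. Two copies need not require two mutations. A missense subunit that assembles badly can capture wild-type ClpP in dead complexes, leaving the resistance frequency unchanged despite the greater sensitivity.

First, repeat your protein measurement on both strains during drug exposure. The parent approximates native output, and the difference approximates the added copy's output. The native promoter responds to stress, so your apparent balance may disappear.

Next, plate 10⁸ cells from several independent cultures of each strain. About 50 colonies on both means you should reconsider the design. Matching expression might help, but that remedy is untested.

Then determine inhibitory concentrations over a broad range with small inocula. Sequence both loci and their promoters separately in strongly and moderately resistant isolates. Moderate resistance may just mark the weaker copy, so save genome sequencing for isolates with neither changed.

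Finally, since direct evidence for trapping is sparse, assay fixed wild-type protein with one to four equivalents of a purified variant, using an unrelated protein as a control. Confirm mixing with distinct tags on native-gel immunoblots.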